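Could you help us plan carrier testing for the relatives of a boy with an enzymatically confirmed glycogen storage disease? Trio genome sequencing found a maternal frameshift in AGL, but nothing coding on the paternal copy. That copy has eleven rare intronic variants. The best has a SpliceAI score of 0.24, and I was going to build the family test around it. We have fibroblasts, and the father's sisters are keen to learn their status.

Establish the paternal allele first, or the family test may track a harmless neighbor. Reopen all eleven variants. Branchpoint disruption can earn a SpliceAI score as low as zero, so moving the cutoff down is not enough.

1. Run BPHunter, using both experimental and predicted sites. Keep substitutions or deletions that reach a branchpoint or the two bases upstream and score at least 3 out of 10. Check deletions from end to end.

2. Order these independently of SpliceAI. Start with whole-motif deletions and changes at the branchpoint or −2, particularly at an intron's only branchpoint.

3. Add anything that introduces an acceptor dinucleotide between the branchpoint and the normal acceptor, even a feeble one.

4. Test both kinds alongside your current candidate in fibroblast RNA, ideally with and without inhibition of nonsense-mediated decay. Look for skipped exons and partly or wholly retained introns.

5. Classify any hit formally before offering carrier testing, because abnormal splicing alone does not prove pathogenicity.

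If nothing emerges, report the allele as unresolved. This search can miss insertions and does not cover distant or newly formed branchpoints.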